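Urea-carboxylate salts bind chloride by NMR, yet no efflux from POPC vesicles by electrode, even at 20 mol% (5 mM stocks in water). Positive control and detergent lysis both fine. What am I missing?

My best bet is delivery. Some urea-carboxylate salts give chloride efflux from DMSO stocks but essentially none from plain water. Mostly aqueous stocks can work in other assays, so check with yours. Make fresh 5 mM stocks in DMSO and add directly to well-stirred vesicles (200 µL in 5 mL of 1 mM lipid gives 20 mol%). Run the aqueous stock at the same loading alongside, plus a matched solvent blank, since that is about 4% DMSO. These salts can be weak transporters, so go higher if the blank allows, and report stock solvent and concentration.

Next comes charge. An anionic receptor may stay in water or at the membrane surface, and binding chloride makes it a dianion, which crosses very poorly. Binding in an NMR solvent also says little about binding in water. Try mixing 5 to 10 mol% into the lipid before drying the film. Use a lucigenin assay with an external chloride pulse for this, since an active compound would empty chloride-loaded vesicles during dialysis. Activity here points to delivery, while none suggests poor retention or transport.

Also check the external anion. Sulfate cannot readily exchange with chloride, so use nitrate. If you already do, try potassium chloride inside and potassium gluconate outside, with and without your positive control, provided it carries only anions. Extra efflux from the combination suggests your salts move cations.

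If everything stays flat, test at pH 5 to 6 with matched blanks, or make a neutral ester or amide analogue. Activity in either would implicate the carboxylate.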